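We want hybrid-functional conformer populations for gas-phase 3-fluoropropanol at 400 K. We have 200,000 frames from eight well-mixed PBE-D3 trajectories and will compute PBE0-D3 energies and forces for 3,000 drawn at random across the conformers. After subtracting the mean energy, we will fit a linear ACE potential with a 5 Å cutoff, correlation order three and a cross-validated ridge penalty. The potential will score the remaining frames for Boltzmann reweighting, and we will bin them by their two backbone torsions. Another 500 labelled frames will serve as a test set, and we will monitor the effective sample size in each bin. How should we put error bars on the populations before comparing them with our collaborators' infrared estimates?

Each frame enters with its PBE-D3 probability and leaves with a weight set by the difference between its ACE and PBE-D3 energies, divided by kT, about 3.3 kJ/mol. The subtracted mean cancels on normalisation. Since the potential never drives dynamics, it cannot wander into unphysical geometries, and it only scores frames from the distribution it was trained on.

Could the cutoff blur the conformers together? Fluorine and the hydroxyl hydrogen can be more than 5 Å apart in extended forms, but the central carbon sees the whole molecule, and correlation order three can describe torsions. We doubt much is lost. What would matter is a residual that differs between bins, since 0.2 kJ/mol shifts a population ratio by about 6%, and our 500 test frames can reveal that.

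The weight could also collect on a few frames, because PBE0 prefers slightly shorter bonds. With only twelve atoms we expect a tolerable loss of overlap, and the effective sample size already watches for it. That number ignores time correlation, however, so it cannot supply the error bar. Nor does binning lose anything, as hydroxyl rotamers simply add within each backbone bin, and mirror-image bins must be summed because infrared cannot distinguish them.

We will go ahead as planned and take 95% intervals from the eight trajectories, using a leave-one-trajectory-out jackknife on the normalised populations and a t multiplier with seven degrees of freedom. For the fitting contribution, we will propagate each bin's weighted test residual and its uncertainty into the populations, combining that with the sampling error in quadrature. This needs no further electronic structure calculations. The intervals will describe classical PBE0-D3 populations at 400 K, so a remaining gap from the infrared values could still reflect the functional, nuclear quantum effects or the assumed band intensities.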